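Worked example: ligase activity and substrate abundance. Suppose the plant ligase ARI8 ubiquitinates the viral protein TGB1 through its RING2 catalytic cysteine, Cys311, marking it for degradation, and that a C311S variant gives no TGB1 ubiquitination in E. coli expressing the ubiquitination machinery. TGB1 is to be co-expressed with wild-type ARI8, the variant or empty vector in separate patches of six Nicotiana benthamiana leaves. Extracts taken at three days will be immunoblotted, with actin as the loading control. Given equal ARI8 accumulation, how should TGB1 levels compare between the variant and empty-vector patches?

ARI8 belongs to the RING-between-RING ligases, which pass ubiquitin from an E2 to a RING2 cysteine and then to the substrate. Serine at that position can at most accept ubiquitin as a much less reactive oxyester, and the bacterial assay shows that transfer to TGB1 fails. The variant should therefore add essentially nothing to TGB1 degradation, while the empty-vector patch supplies the baseline set by the plant's own turnover.

One possibility is that the substitution also weakens TGB1 binding. However, exchanging sulfur for oxygen at the catalytic cysteine, which is not a structural zinc ligand, is unlikely to disrupt the fold, and equal accumulation gives no hint of instability. More importantly, an inactive ligase fails to degrade TGB1 whether it binds or not. Co-immunoprecipitation would strengthen a claim that only catalysis was lost, but weaker binding would not change this prediction.

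Another possibility is that the variant binds TGB1 and shields it from endogenous ARI8, raising it above the baseline. A large rise would require both that the native ligase account for much of the turnover of overexpressed TGB1 and that the variant block it efficiently. As a rough illustration, completely blocking a route responsible for a fifth of turnover would raise the steady level by only 25%, which is difficult to resolve by immunoblot. Nothing given suggests a stronger effect.

TGB1 normalized to actin should therefore be about the same in the C311S and empty-vector patches, and clearly lower with wild-type ARI8. Given equal ligase accumulation, that pattern would support the conclusion that ARI8 needs its catalytic cysteine to reduce TGB1 abundance.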